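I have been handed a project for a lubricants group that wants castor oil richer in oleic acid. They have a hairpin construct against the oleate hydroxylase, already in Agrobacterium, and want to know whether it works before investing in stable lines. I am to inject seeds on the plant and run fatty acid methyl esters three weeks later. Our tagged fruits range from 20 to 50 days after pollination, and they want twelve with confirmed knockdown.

My instinct is to silence the enzyme before any oil forms. But I need living seeds three weeks later, and almost everything injected at 20–30 days will have aborted by then, possibly because the endosperm is still dividing. The 50-day fruits would hold better, though their oil is mostly made.

So I will use fruits near 40 days, when synthesis peaks. That timing rests on limited evidence, so I will first open some spares and look for well-defined, oily endosperm that has not begun drying.

I will infiltrate roughly 300 µL at an optical density of 0.2, with a second hole in each seed as a vent. Even so, I should expect 50–60% to die. The number to inject is my target divided by both the surviving fraction and the fraction showing knockdown. Guessing 0.6 for the latter, I get 12 ÷ (0.4 × 0.6) = 50, plus a matching empty-vector set of the same age.

I will log losses in both groups in case selective survival skews things. A modest oleate rise could still matter, since earlier oil remains in the extract.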